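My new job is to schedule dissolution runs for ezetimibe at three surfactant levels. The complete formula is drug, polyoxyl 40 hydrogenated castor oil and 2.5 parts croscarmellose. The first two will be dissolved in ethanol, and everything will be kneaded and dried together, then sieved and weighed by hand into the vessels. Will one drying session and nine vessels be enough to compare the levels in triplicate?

Drying everything together makes me pause, because a filler that goes through evaporation with a drug can change the granules and their release rate. Microcrystalline cellulose can do this in either direction, even when solubility and crystallinity look good. Labs get mixed results, so with that filler I would add it last and check against co-dried and dry-blended versions, which would enlarge the booking.

But that requires the filler to be there, and this formula has none. Its only carrier is croscarmellose, the swelling material on which I want the drug deposited. There is no order of filler addition to investigate.

Nine vessels will do. I'll knead the three batches as written, dry them side by side at 40 °C for a day, sieve each to 0.3–0.85 mm, and compare early release in triplicate.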